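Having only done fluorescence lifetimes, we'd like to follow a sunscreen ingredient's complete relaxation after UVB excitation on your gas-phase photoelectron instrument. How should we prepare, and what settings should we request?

Ask for a pump near your UVB absorption maximum, typically 290 to 310 nm, and the highest probe photon energy available. Photoelectrons reveal dark states that fluorescence misses, but only if the probe can ionize them. With ionization energies around 8 to 9 eV, a 266 or even 200 nm probe can lose the molecule partway down, mimicking complete relaxation. Seeing the ground state return takes roughly 10 eV or more.

Beforehand, get calculated ionization energies for the relaxed singlet and triplet states, each to the cation state left by removing its excited electron. A state excited from a deep orbital needs extra energy, so its step could go unseen. Check especially any triplet without a low-lying singlet counterpart, and ask about an extreme-ultraviolet probe if one looks out of reach. Bring about a gram of pure material, and check by NMR that it survives evaporation. Allow for the gas-phase absorption lying to the blue of your solution spectrum.

Request magic-angle polarization, a cross-correlation near 100 fs, and a starting pump energy of 0.5 to 1 µJ, halving it to check linearity. Scan from −0.5 to 2 ps in 25 fs steps, then logarithmically to the longest delay available, with pump-only and probe-only backgrounds on every sweep. A week is a sensible booking.

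If only a UV probe is available, use it for the early steps and add solution transient absorption at the same pump wavelength to look for missed steps and measure ground-state recovery. That also compares better with your fluorescence lifetimes, since an isolated molecule has no solvent to take its heat.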